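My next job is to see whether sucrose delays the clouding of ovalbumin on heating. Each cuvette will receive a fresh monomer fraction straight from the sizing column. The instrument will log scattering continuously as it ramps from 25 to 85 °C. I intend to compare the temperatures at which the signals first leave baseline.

Could the flat stretch conceal anything? It could with a thawed sample, where aggregates may have formed and stopped growing before anyone looked. I would then spin the sample and measure the protein left in solution.

Here I begin with monomer, and all the heating takes place while the detector is recording. There are no earlier aggregates for the baseline to hide. I will keep protein concentration and ramp rate equal, subtract matching blanks, and read a later rise with sucrose as delayed aggregation.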